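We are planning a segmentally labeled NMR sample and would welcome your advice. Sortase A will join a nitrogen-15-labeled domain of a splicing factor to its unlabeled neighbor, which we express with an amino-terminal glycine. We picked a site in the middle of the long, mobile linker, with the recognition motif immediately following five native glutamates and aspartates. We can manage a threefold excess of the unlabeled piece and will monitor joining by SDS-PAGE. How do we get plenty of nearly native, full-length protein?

The usual approach is to put the motif anywhere flexible, but that overlooks the residues beside it. An acidic stretch just upstream can make joining sluggish and incomplete even in a mobile linker, and your site has one.

Redesign the labeled piece with one glycine between that stretch and the motif, plus the customary glycine after the motif. Plan on hours at room temperature. A ten-residue glycine-serine spacer can be several times faster, but lengthens the linker you want to study, so reserve it for pieces that degrade quickly.

Near-complete conversion in about four hours is a reasonable hope with a huge excess of small peptide. A threefold excess of protein may give much less, and evidence for the spacer covers few proteins. Test your actual pair at the intended concentrations, quenching a gel sample every 30 minutes for four hours. Stop when the full-length band stops growing, and use intact mass to distinguish unreacted from hydrolyzed material.

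Lastly, overlay the product's amide spectrum on the native protein's, noting any junction residues you cannot assign.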